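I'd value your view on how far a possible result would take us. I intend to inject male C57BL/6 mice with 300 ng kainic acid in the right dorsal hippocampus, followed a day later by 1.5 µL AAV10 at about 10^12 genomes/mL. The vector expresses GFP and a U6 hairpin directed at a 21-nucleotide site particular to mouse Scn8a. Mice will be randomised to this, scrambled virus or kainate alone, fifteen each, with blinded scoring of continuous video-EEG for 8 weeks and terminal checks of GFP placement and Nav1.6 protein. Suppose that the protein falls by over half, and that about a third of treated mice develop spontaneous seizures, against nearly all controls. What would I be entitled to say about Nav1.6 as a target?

My first reading is that lowering hippocampal Nav1.6 after the insult protects against spontaneous seizures. About five of fifteen against fourteen of fifteen is a large difference, with a Fisher's p of roughly 0.002 for that comparison. The scrambled group accounts for the virus, GFP and general hairpin burden. Delivery a day later, with expression building over the following days to weeks, means you aren't just blunting the initial status epilepticus.

What would make me doubt the attribution? Sodium channel genes are close relatives, so I wonder whether the hairpin could also lower Nav1.1 or Nav1.2. For substantial cleavage, though, their transcripts would need a nearly complete match to the guide, and you've chosen a 21-nucleotide site particular to Scn8a. Similarity between the proteins doesn't supply that match. Partial pairing can cause some repression, but it is usually modest and has no special preference for family members.

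Then there is the direction of the effect. Nav1.1 is especially important in inhibitory interneurons, so losing it should make seizures worse, which couldn't explain your protection. Nav1.2 is less clear-cut, since it supports firing in excitatory cells, but it would need substantial silencing through a poor match to account for this result. Meanwhile, you would have measured a fall of over half in Nav1.6, which helps initiate action potentials and sustains repetitive firing in those cells. That is much the better explanation, so I wouldn't let the related channels change the conclusion.

I think the first reading holds. You could say that Scn8a knockdown initiated after kainate cuts the proportion of male mice with spontaneous seizures by roughly two thirds over eight weeks, providing good preclinical support for Nav1.6 as a target in this model of temporal lobe epilepsy. I'd describe it as seizure protection during sustained knockdown, since the hairpin stays active throughout your recording.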